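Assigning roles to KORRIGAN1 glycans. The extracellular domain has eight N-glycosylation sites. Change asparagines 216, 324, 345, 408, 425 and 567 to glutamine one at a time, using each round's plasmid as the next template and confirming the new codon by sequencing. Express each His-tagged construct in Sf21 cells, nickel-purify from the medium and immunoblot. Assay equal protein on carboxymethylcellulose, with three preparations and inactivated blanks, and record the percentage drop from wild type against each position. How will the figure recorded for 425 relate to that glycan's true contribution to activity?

Comparing a mutant with wild type assigns an effect to one site only if that site is the sole difference between them. The standard scan ensures this by making every mutant from a wild-type template. Here, each round's plasmid becomes the next template, so the mutations accumulate. In the order listed, the first construct is N216Q, the second is N216Q/N324Q, and the fifth, labelled 425, carries substitutions at 216, 324, 345, 408 and 425. Sequencing only the new codon would confirm each round without drawing attention to the inherited changes.

The method also relies on the remaining sites being glycosylated normally. One substitution could alter occupancy elsewhere, but these sites are well separated in sequence and are generally modified independently, so that effect is probably small. The inherited mutations, by contrast, certainly eliminate four additional sites. The immunoblot should show progressively faster migration along the series, and later constructs may fold or secrete poorly. Equal protein loading corrects for yield but not for an inactive fraction.

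For the inherited changes to be harmless, their combined effect would have to be negligible, including any interaction with 425. That cannot be assumed when those are the very effects being investigated. For illustration, if the first four leave 50% activity and losing 425 does nothing, the figure recorded against 425 is still a 50% drop.

The recorded figure will therefore be the combined effect of five substitutions and will most likely overstate the contribution of the 425 glycan. Comparing the fifth construct with the fourth gives its effect only in a protein already lacking four sites. To obtain the intended figure, make N425Q and each other single mutant directly from the wild-type plasmid, and sequence the whole insert.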